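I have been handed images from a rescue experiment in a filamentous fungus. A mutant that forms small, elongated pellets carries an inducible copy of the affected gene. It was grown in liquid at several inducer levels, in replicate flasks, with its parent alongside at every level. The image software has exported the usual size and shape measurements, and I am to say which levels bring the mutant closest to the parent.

These measurements come from outlines, and outlines depend on surface hyphae. Uniformly stunted hyphae leave a fairly smooth edge. If induction restores normal hyphae in patches, the edge becomes ragged, lowering solidity (area divided by convex hull area) while the pellet grows rounder.

That makes morphology number a risky shortcut. It is roughly (solidity/aspect ratio)^1.5, so if both fall by a tenth, it stays flat through real recovery. It also ignores size.

I will therefore plot each measurement against dose and rank on three gaps from the matched parent: diameter, aspect ratio and pelleted percentage (100 × pellet area / total fungal area). My intervals will use flasks as replicates, and I will report ties and conflicts.

Before calling any solidity drop deterioration, I need to examine those edges for healthy outgrowth, damage or bad tracing. Solidity joins the ranking only if the pictures show that it follows recovery. The patchiness explanation rests on visual inspection for one *Aspergillus niger* gene, so I must see whether it holds here.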